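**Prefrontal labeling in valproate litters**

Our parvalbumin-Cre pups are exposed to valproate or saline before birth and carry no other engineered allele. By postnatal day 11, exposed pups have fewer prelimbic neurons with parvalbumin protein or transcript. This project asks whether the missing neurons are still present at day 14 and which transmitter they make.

Most people would first order a reporter line, expecting a Cre-dependent virus to miss these neurons. However, Cre can remain after the marker becomes undetectable.

1. Stain both groups at day 11 for Cre with parvalbumin protein, and separately with its transcript, because Cre at injection determines access.
2. Calculate each pup's marker-negative share of Cre-positive cells. Saline pups establish background. A larger share after valproate, with stable Cre totals, means affected cells remain reachable.
3. If so, inject littermates on day 11 with a Cre-dependent herpes simplex reporter vector. It labels within three days, whereas AAV peaks too late.
4. Count every labeled neuron before scoring parvalbumin, GABA and VGLUT1. Rejecting parvalbumin-negative cells as leak could erase much of the effect.
5. Inject Cre-negative pups to measure true leak, and check apoptosis and total neuron counts to assess death.
6. Repeat the Cre stain whenever the injection age changes, because evidence for retention is limited and its duration is unknown. If Cre is absent, inject earlier or use a permanent lineage label.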